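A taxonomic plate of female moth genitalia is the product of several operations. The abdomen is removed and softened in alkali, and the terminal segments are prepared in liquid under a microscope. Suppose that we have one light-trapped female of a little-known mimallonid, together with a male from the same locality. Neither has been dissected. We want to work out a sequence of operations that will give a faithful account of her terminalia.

A finished preparation shows only what has survived handling. Mimallonid females may carry unattached setae, apparently from males, in pouches beside the papillae anales. For each pouch, therefore:

Final contents = starting contents − losses during extension − losses during cleaning.

Extension alone can remove most of the load, so a nearly empty pouch could have started either full or nearly empty. It follows that we must photograph the macerated terminalia while retracted, from above and below, before brushing or flushing.

We still need extension to reveal the anatomy. We therefore extend slowly, catch each side's losses in its own labeled vial, and repeat the views. The difference between the images shows what escaped. Cleaning comes last.

The origin of the contents remains unknown, so we compare their length, thickness and shape with the male's deciduous setae and the female's own, and check the pouch for sockets. That comparison requires separate tools and dishes for each sex. A match with the male suggests transfer without proving conspecificity. Such loss is sparsely documented, and our paired images test whether it happened here.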